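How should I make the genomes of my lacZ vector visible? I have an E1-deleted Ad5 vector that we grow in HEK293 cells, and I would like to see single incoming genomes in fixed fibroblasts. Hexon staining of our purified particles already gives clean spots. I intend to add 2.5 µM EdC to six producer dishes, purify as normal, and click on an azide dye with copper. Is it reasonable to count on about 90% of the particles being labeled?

No, you would probably get almost none. EdC works in A549 cells, but it barely labels adenoviral DNA in HEK293 or HER911 cells, although replication continues. Opening capsids or adjusting the copper cannot expose a label that is missing.

Switch to 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). You need that intercalating probe, because regular tetrazine dyes can miss VdU altogether.

Start with coverslips of your own producer cells. Titrate VdU up to 50 µM, look for signal in compartments stained for viral DNA-binding protein, and compare both staining and infectious yield with cultures lacking VdU. The particle failure with EdC is inferred from dark compartments, so include an EdC coverslip if you want to check your cells.

For the dishes, add VdU 4 hours after infection and leave it until harvest, since late DNA is preferentially packaged. Bind purified particles to polylysine coverslips, fix, quench, and stain hexon in far-red. Incubate in fresh 50 µM AO-6MT in PBS at 37°C for 4 hours, without heat opening. Your labeled fraction is click-positive hexon spots divided by all hexon spots, thresholded against identically stained unlabeled particles.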